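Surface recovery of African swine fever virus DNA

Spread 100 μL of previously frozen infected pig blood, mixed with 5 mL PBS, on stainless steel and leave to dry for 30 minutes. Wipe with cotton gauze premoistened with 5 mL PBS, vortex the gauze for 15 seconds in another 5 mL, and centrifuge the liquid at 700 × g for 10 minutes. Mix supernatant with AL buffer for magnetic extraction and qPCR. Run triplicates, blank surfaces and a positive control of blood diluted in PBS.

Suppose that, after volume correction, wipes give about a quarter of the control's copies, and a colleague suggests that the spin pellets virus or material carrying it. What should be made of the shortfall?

The obvious reading is that wiping and elution recover about 25% of the viral DNA, a loss of roughly two qPCR cycles. That is unsurprising when some blood stays on the steel and the rest has to leave absorbent cotton during a 15-second vortex.

For the spin to explain the shortfall, about three quarters of the DNA would have to sediment at 700 × g in 10 minutes. Free virions, about 200 nm across, would move very roughly a millimetre in that time, and free DNA would move less. The better version of the colleague's argument is that much of the virus in fresh blood is attached to red cells, which do pellet at this speed. This blood has been frozen and thawed, however, so most red cells have burst, and their ghosts and membrane fragments need much higher forces to sediment efficiently. It was also diluted about fiftyfold before spreading and left for only half an hour, so there is little opportunity for a dense crust to form and come away as flakes. Fibres and coarse debris may carry a little DNA down, but are unlikely to take most of it.

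The first reading holds. Provided the blanks are negative and the triplicates agree, report about 25% recovery for the whole procedure, with the loss most likely arising in pickup from the steel and release from the gauze. The spin can stay as it is.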